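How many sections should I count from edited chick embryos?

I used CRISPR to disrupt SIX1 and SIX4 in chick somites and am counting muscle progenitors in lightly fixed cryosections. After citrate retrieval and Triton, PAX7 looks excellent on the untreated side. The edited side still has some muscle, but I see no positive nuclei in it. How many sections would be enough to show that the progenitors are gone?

Most people would count more sections, but that cannot reveal cells too dim to detect. Disrupting upstream regulators may lower PAX7 per cell, and your untreated side validates only normal levels.

Before blocking, try acetone at −20°C for 10 minutes, then air-dry for 10 minutes. Evidence for this is thin and comes from mice, so compare citrate, acetone and both on adjacent edited sections, with no-primary controls. Use whichever best reveals specific nuclear signal in edited muscle on both sides. Trust a zero only once you can detect edited progenitors somewhere they persist.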